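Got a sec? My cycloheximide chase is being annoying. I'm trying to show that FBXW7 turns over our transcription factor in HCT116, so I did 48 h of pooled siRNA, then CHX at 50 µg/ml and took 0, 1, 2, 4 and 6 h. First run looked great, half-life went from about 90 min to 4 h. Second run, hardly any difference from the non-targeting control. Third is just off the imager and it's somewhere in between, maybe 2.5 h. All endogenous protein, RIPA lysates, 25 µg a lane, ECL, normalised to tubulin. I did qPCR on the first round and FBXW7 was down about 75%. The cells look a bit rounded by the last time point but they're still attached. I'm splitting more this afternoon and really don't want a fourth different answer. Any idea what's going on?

My best bet is variable knockdown, since you only confirmed it in the run that worked best. Blot your leftover time-zero lysates from all three runs for cyclin E or c-Myc. If their accumulation tracks the stabilisation, that's probably your answer.

Next is quantification, because ECL and tubulin at 25 µg saturate easily. Reanalyse unsaturated exposures, normalise to total protein if you can, and fit log intensity against time. Also compare the three control half-lives. If those wander, suspect cell state, since FBXW7 needs a phosphorylated degron and density and serum affect the kinases.

This afternoon, seed counted cells to reach about 70% confluence at the chase, with extra wells for qPCR. Use a fresh siRNA aliquot, fix the timing of the last medium change, and decide your knockdown cutoff beforehand, say 70%. Use fresh CHX and load a twofold dilution series of time zero to check linearity. Mild rounding at 6 h is normal.

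If it still varies with good knockdown, switch to FBXW7 knockout HCT116 and the matched parental line.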